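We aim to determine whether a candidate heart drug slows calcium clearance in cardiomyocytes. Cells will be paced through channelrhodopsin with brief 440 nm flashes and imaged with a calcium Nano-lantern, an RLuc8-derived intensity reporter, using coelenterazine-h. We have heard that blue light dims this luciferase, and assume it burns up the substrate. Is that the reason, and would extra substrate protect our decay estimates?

The analysis will not assume substrate loss. Five seconds of 440 nm light dims RLuc8 with coelenterazine-h, with recovery inside two minutes. The effect lies in the luciferase reaction, but its mechanism is less certain. Light absorbed by the substrate might briefly change the enzyme. Destruction and resupply of substrate is also conceivable, though it fits poorly with the accompanying rise in an ERK sensor's yellow/cyan ratio. Extra substrate is therefore no assured remedy.

Should our flash trains dim Nano-lantern too, they could distort the fitted decay. We will proceed as follows:

1. Select a 490 nm band that blocks 440 nm, and verify from contractions that our channelrhodopsin still paces the cells.
2. Deliver the full train to cells containing reporter and substrate but no channelrhodopsin, recording between flashes from baseline until three minutes afterward.
3. If emission shifts with illumination, apart from spontaneous beats, reduce the dose and repeat both checks.

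We will compare drug and vehicle decay constants using only a train that paces reliably and leaves this control undisturbed.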